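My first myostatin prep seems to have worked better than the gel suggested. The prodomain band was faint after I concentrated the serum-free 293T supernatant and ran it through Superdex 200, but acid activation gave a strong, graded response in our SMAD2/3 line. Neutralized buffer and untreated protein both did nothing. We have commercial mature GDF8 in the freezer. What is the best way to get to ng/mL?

With a faint band, a sizeable share of that response could belong to something else. Your buffer control argues against a simple pH effect, but it contains no host proteins. Those can also give graded, acid-dependent signaling. Latent TGFβ is a suspect, though the source is not established.

The deciding measurement is a paired titration with and without 100 nM GASP1, which inhibits GDF8 and GDF11 selectively. Follistatin or a kinase inhibitor would block too broadly. Activate for an hour at pH 2.5, neutralize, and stay below the plateau. Verify complete inhibition of your commercial GDF8 at a similar dose. Translate luminescence into ng/mL before taking the difference between paired wells, then multiply by the fold dilution. Call this GASP1-sensitive GDF8 equivalents.

Alongside, run acid-treated empty-vector supernatant taken through the same concentration and Superdex fractions. It should account for what GASP1 leaves. Spike it with standard to check recovery, and compare your estimates across dilutions. If little signal disappears with GASP1, add a purification step.

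Lastly, skip the acid and use reporter cells transfected a day ahead with TLL2. Real latent myostatin should give a protease-dependent, GASP1-blockable response that the mock lacks.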